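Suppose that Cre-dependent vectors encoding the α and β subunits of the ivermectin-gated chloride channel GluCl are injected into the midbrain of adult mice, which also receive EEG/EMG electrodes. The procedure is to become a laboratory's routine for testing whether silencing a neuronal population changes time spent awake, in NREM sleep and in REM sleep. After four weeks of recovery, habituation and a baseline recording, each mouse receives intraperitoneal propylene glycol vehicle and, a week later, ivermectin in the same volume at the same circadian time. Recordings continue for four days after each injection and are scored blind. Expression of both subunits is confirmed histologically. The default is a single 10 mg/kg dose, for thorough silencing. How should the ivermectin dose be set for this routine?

I need a dose that silences the targeted neurons without otherwise changing sleep. Four weeks should allow recovery and expression, and histology will catch a missing subunit. Matched volume and circadian time cover the solvent and time of day, and blind scoring covers observer bias. Ivermectin lingers for days, but vehicle comes first, so carryover cannot contaminate that comparison.

That leaves the drug itself. Is ivermectin inert in a mouse without GluCl? P-glycoprotein keeps much of it out of the brain, yet the method depends on some getting in. Once there, it can also potentiate native GABA-A and glycine receptors, and GABA-A modulation is how many hypnotics work. GluCl is more sensitive, so a selective window is plausible, but nothing here places 10 mg/kg inside it. That is about fifty times a standard antiparasitic dose, and sleep could shift well before a mouse looks sedated or ataxic. Because the drug is lipophilic and clears slowly, a shift could span much of the four-day recording.

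Would I notice? Neither baseline nor vehicle involves ivermectin, and every mouse receiving it expresses the channel. A direct drug effect would therefore look just like an effect of silencing, and the routine could repeat that error for every population tested. Simply choosing a lower dose would reduce the risk, but might leave the neurons firing.

I would therefore drop the 10 mg/kg default and set the dose with a pilot, trying perhaps 1, 2.5, 5 and 10 mg/kg. The routine dose should be the lowest that demonstrably suppresses firing in GluCl-expressing neurons while leaving wake, NREM and REM time unchanged over four days in mice given a control vector. If no dose meets both conditions, this tool is unsuitable for the assay. I would also keep a GluCl-negative group at the chosen dose in subsequent experiments, since a pilot could miss a modest drug effect.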